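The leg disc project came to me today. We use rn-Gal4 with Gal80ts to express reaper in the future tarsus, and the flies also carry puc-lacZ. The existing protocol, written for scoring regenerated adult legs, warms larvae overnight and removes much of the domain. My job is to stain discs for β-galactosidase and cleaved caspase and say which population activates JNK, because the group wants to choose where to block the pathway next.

First I must cut the pulse to about 6 h and allow about 6 h of recovery before dissecting. The reporter trails caspase activation by hours, then fades in cells deep into apoptosis, probably because they are being dismantled. With the overnight protocol plus recovery, I could find bright survivors beside blank corpses and send the group after just one of two responding populations. With a short pulse and no wait, I could miss both. Weaker ablation is a fair price for seeing the dying cells respond.

Here is my order of work.

1. I'll cross in UAS-GFP, which persists through recovery and will show which cells belonged to the driver domain.
2. I'll raise larvae at 18 °C, move them to 30 °C for 6 h, and return them to 18 °C. The main dissection falls 12 h after the first shift.
3. I'll also fix batches at 0, 12 and 24 h of recovery. The suggested times come from qualitative images of hid in wing discs, and reaper in the leg may run at another pace.
4. Siblings lacking reaper will get the same shifts, staining and imaging, so I can recognize normal puc expression.
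5. I'll let the staining guide adjustments. Active caspase with baseline reporter calls for longer recovery first. Widespread death with label confined to survivors calls for a shorter pulse before I say dying cells lack JNK activity.
6. I'll record GFP, caspase and lacZ separately. A cell with GFP and lacZ but no caspase may have survived its own reaper, so I can't claim a neighbor signaled to it.

When I report back, I'll give the schedule with every image. This design doesn't separate pulse length or cooling from total elapsed time, and if we switch to phospho-JNK staining, I'll need to work out the timing again.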